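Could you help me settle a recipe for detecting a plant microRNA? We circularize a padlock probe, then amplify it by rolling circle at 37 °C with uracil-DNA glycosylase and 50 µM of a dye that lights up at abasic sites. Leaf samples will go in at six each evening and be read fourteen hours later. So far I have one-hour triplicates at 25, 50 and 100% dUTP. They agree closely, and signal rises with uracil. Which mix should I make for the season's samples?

Most people would take the brightest one-hour mix and scale it up. For a fourteen-hour reaction, that could mean tens of times too much dUTP. High fractions tend to lead for only about 100 minutes, while fractions below about 2% finish brighter. Close agreement among early triplicates cannot tell you whether the curves will cross.

Spend one night comparing 0, 0.5, 1, 2, 10 and 100% dUTP, expressed as a share of dUTP plus dTTP. Hold that total at 1 mM and leave everything else unchanged. Record all fourteen hours, subtract the 0% trace, and rank the mixes by their morning values. Look for low fractions still climbing after the high ones flatten. If 0.5% wins, extend the series downward, then replicate the winner and its neighbors before making the batch.

I would expect a winner near 1%. Crowded dyes may quench one another and weaken the duplex in which they glow best, although that explanation is unproven. The evidence across templates and dyes is thin, so let your own overnight curves decide.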